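Whatever is covered up tends to be scored as missing. I met this twice in today's reading. After oxidant treatment, a protein's single-chain band can vanish from an antibody blot, as though it had all joined larger complexes. Yet most may still be there, probably with a modification hiding the antibody's site.

Likewise, lipid-anchored proteins are identified by their move from water into detergent. When they aggregate, some stay in the water and look unanchored, probably because the lipid is inside the clump. Both tests need an exposed site.

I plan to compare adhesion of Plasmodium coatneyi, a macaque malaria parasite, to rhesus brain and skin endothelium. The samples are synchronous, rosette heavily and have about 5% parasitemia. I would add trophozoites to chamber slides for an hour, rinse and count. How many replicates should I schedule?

My binding surface is surrounded too, and so may go unregistered. The parasite's adhesin corresponds to the lipid or antibody site, and the attached red cells to the covering. Both tissues could read near background however often I repeat them.

This can happen in P. falciparum, probably through shielding, though labs disagree. For my species it is only a suspicion. I can't simply strip the covering, since falciparum rosettes reform and purified mature cells clump together.

I'll therefore set replicate numbers after a pilot. Beside the short assay, I'll add unpurified rings at 1% hematocrit without heparin, so that they settle before rosetting, and leave them overnight until smears show trophozoites. Attachment may be weak, so both slides will rest face down in warm, bicarbonate-free RPMI for 30 minutes before fixation. If rings give clearly more binding, I'll size the experiment from their variability.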